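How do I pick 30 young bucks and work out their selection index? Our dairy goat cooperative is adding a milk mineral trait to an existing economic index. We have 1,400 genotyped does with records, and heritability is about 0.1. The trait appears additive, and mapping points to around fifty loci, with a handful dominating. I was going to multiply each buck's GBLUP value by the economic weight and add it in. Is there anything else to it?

**Best answer:** Test a tuned random forest against GBLUP before building the index, because your choice of bucks depends on those predictions. With roughly fifty loci, a forest can rank animals better even under pure additivity. It homes in on the large loci, while GBLUP gives each marker equal prior variance. Having just 1,400 noisy records favours the forest here.

Simulate your herd with 50, 100 and 5,000 loci. Tune on a spare replicate, run both models on the same 20 others, and correlate predicted with true breeding values in the next generation. Average the paired differences and calculate their standard error. Expect a modest lead at best, disappearing as loci multiply, since only the forest loses much accuracy. The threshold is not well established, which is why you check it.

If the forest wins, correct its scale. Its predictions are too compressed, so your mineral trait would be underweighted. Regress true on predicted values in the simulated candidates, expecting a slope above one. Multiply each buck's centred prediction by that slope, apply the economic weight, and take the top 30 on the full index.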